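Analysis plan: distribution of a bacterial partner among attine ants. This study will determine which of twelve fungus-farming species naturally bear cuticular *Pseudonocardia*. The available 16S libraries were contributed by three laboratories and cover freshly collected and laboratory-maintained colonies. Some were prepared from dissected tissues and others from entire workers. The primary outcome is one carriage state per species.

Only cuticle dissected from field-preserved workers will determine the outcome, because pooling all libraries would inflate host range. Maintained colonies can acquire Actinobacteria, including *Pseudonocardia*, absent in nature, and we will not extrapolate from retention in *Acromyrmex*. Entire workers, even wild ones, can contribute near-identical gut *Pseudonocardia*, which we will score separately from dissections.

Consistent detection across colonies will be coded present, and adequately sampled nondetection absent. Contradictory captive positives will be reported as probable laboratory acquisition. Species with only captive or entire-worker libraries will be coded unknown.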